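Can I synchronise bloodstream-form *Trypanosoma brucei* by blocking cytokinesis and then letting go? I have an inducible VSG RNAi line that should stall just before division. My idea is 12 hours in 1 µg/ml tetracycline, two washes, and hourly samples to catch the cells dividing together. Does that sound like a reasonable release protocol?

Most people would start with that dose, but if enough survives the washes, your block won't lift. Just 300 pg/ml doxycycline fully arrests one VSG line, while tetracycline takes around 2 ng/ml and varies more. Even after 12 hours at that doxycycline dose, regrowth starts about a day after washing and comes from a small minority, so don't count on synchrony. Your line's threshold could lie elsewhere. Titrate around 300 pg/ml, comparing washed and unwashed halves for three days. Take the lowest fully arresting dose, and check VSG mRNA recovery and cloning efficiency before scheduling hourly samples.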